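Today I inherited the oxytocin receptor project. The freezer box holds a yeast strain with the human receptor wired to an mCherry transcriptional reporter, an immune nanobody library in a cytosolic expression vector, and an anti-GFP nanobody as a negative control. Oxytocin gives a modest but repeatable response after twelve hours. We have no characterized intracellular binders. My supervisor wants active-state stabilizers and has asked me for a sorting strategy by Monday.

With no benchmark, I cannot know which direction a hit will move, so I will keep both tails of the stimulated population in separate tubes.

My instinct was to take dim cells, since these nanobodies should obstruct G protein. Some receptor-nanobody pairs do behave that way. But output change is approximately the change in surface receptor times the fraction of signaling retained. If our receptor traffics badly, a stabilizer could chaperone it and lift the oxytocin response twofold to tenfold or more, leaving baseline alone. A dim gate would lose that clone.

I will re-sort the bright pool without oxytocin and keep cells matching the anti-GFP baseline. After retransformation, enhancers must reproducibly give about double the background-subtracted maximal output, allowing for control variability, with basal output unchanged. Candidates from either tail need an unrelated-receptor control and an agonist-affinity shift. Confirmed binders can then set my next gate.

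Enhancement is thinly documented and may not apply here. Measuring surface receptor with and without nanobody will show whether delivery tracks signaling.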